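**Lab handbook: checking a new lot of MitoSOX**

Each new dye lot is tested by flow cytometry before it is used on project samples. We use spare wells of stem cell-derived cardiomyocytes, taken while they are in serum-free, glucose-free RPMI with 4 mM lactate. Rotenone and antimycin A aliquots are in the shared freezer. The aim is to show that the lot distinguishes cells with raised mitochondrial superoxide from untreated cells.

Most people would first add the inhibitors to the medium the cells are already in, and that is correct here. A medium change becomes important with glycolytic cancer lines, in which glucose can hide the response to several hours of treatment, even at high doses. These cardiomyocytes are respiring on lactate and have no glucose supply to hide it.

1. **Choose matched wells from one batch.** Differences in maturity can change mitochondrial content and thus the baseline staining.
2. **Add 0.5 µM rotenone and 1–10 µM antimycin A in the current medium.** Keep the lowest effective dose. The 100 µM antimycin sometimes used on cancer cells is high and may be unnecessary.
3. **Give the comparison wells equal solvent.** This lets you attribute a difference to the inhibitors.
4. **Run a short time course on the first occasion.** Begin well under an hour, because cells that depend on respiration may not survive the 4–6 hours used for glycolytic lines.
5. **Stain with 5 µM MitoSOX for 30 minutes.** Stain parallel wells with the old lot, so that a dye fault can be distinguished from a treatment fault. Reduce the concentration if microscopy shows staining outside mitochondria.
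6. **Wash, dissociate gently, and add a compatible viability dye.** Damaged cells can stain misleadingly and need to be excluded.
7. **Acquire promptly and compare live-cell medians.** Delays let the signal drift. Adopt the shortest treatment that gives clear separation.
8. **Record the treated-to-vehicle ratio for both lots.** Reports on how medium affects this control are mixed, and cancer cell conditions may not transfer, so confirm the response in these cells yourself.

Accept the new lot if it gives clear separation comparable to the old one. If neither does, check the inhibitor aliquots, timing and cytometer settings.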